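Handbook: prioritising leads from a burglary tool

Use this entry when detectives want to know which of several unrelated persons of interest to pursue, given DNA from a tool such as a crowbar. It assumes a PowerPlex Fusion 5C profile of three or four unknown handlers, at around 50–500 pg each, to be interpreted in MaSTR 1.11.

Modelling one handler too many gives non-contributors Simple ("sub-source") likelihood ratios spanning roughly ten thousand to tens of billions, while Overall ratios stay near or below 1.

1. Compare everyone using Overall, because Simple can create false leads.
2. Run both three and four contributors, because one too few makes Overall exclude most minor or equal donors. The payoff of this precaution for casework mixtures is unconfirmed.
3. Prioritise people strongly supported in both runs, and tell detectives whose conclusion changes, so that nobody is dismissed on one count alone.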